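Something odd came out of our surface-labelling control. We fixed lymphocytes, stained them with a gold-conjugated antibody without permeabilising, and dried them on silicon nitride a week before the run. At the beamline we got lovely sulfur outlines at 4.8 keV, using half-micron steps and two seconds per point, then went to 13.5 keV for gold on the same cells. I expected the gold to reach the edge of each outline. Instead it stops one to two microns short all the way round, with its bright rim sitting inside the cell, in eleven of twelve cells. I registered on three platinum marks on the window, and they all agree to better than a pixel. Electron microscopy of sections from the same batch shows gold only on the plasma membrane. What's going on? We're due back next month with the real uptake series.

My best bet is that the 4.8 keV scan shrank the cells, carrying the membrane and its gold inwards before you mapped it. Even fixed, dried cells can shrink, plausibly from radiation dose, which is much higher at 4.8 than at 13.5 keV for equal fluence. The outline can still look good because each edge is recorded as the damage begins. Your platinum marks rule out misregistration but can't correct deformation, and the electron microscopy argues against uptake. A bright rim is just what a labelled surface gives in projection.

Shrinkage doesn't happen on every setup, so check for it, starting with the data you have. Extract scatter, zinc and sulfur from the 13.5 keV spectra, fitting carefully because gold M lines crowd the sulfur peak. If that outline matches the gold and is smaller than the first, shrinkage is likely. Then compare scanned and unscanned cells on the same window by light microscopy or SEM. Smaller scanned cells would clinch it. Check whether the twelfth cell received less dose, too.

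If scanned and unscanned cells are the same size, the sulfur probably extends beyond the membrane. Cells can retract during drying and leave a footprint, or collect a ring of blocking protein and salts. Look for that halo around unscanned cells, and reduce it with protein-free washes and a brief ammonium acetate rinse. A broader beam at 4.8 keV could also inflate the outline, so compare the sharpness of the platinum edges at both energies and refocus if needed.

Next month, map gold first at 13.5 keV and take the outline from that same scan. If you still need 4.8 keV, do it after all the gold maps, starting at 0.1 to 0.2 seconds per point. Run repeated fast passes on a spare cell to find the tolerable dose, and sum only frames taken before the outline changes. Photograph each cell before and after scanning to check its size. Frozen-hydrated measurement is the fallback if shrinkage persists.

Repeat this surface-only control alongside the uptake series, and add tilted views for a few cells, since gold on top of a cell also looks internal in a single projection.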